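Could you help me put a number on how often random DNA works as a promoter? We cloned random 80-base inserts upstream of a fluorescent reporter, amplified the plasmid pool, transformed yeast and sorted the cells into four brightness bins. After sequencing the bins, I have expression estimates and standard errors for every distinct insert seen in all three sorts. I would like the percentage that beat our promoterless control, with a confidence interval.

Group the inserts into families before counting. Copying errors can turn one insert into many near-identical relatives that pass read filters and appear in every sort. A large family would skew your percentage and make its interval too narrow.

Compute pairwise edit distances, run single-linkage clustering at several cutoffs, and choose one where membership is stable. Represent each family by the member with the smallest standard error, regardless of brightness. Divide the number of representatives significantly above the control by the number of families, and calculate your binomial interval from those counts.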